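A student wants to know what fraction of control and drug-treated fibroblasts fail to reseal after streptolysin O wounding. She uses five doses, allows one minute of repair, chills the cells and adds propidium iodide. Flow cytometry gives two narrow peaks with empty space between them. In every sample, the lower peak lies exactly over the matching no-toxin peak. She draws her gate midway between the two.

**When would such a gate mislead?** It misleads when partly resealed cells admit a little dye, producing a shifted lower peak or an intermediate population that gets scored as repaired.

**Is that happening here?** No. Her lower peaks match unwounded cells and the gap is empty, even after brief repair across several doses. Resealing is all-or-none.

**What should she report?** She should keep her gate and report the percentage above it at each dose, alongside the no-toxin background. Findings vary between laboratories, so she should check the overlay in each replicate.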